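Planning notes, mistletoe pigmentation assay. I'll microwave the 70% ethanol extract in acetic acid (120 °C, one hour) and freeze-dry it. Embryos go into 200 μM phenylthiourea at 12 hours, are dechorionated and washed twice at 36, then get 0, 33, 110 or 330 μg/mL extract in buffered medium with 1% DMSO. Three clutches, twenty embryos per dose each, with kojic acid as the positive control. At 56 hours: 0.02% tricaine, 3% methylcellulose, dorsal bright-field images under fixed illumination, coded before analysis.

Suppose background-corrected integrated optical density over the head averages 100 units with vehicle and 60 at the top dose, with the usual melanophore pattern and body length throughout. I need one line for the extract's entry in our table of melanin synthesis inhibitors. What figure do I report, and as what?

Phenylthiourea blocks tyrosinase reversibly while letting melanophores develop. After washout at 36 hours, those cells begin to fill with melanin, so the density at 56 hours mainly reflects pigment made during the twenty hours with extract. All groups share the pretreatment and the DMSO, making vehicle the right baseline.

Could the hydrolysed extract, with its freed aglycones, make embryos pale by killing cells? To account for a 40% loss of signal, it would have to remove a substantial share of the melanophores or hold back development considerably. Dying melanophores leave gaps and rounded or fragmented spots, and a generally poisoned embryo tends to be stunted. Here the pattern and body length are normal at every dose. The cells are in place and carry less pigment, so toxicity is not a reasonable explanation for the drop.

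The values are already corrected for background, so the reduction is (100 − 60)/100 = 40%, leaving 60% of control pigmentation. This is the effect at one stated bath concentration. The top dose did not reach 50% inhibition, so there is no IC50 to quote. I can add the spread across the three clutch means when I tabulate the data.

Table entry: **Acid-hydrolysed mistletoe extract: 40% inhibition of melanin synthesis at 330 μg/mL, measured as head integrated optical density relative to vehicle in zebrafish embryos (36–56 hours post-fertilisation, after phenylthiourea washout).**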